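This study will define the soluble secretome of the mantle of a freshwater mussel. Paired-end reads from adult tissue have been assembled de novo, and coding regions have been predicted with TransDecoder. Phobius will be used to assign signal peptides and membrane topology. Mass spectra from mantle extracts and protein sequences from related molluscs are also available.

Start sites will be reviewed before any protein is excluded. Predicted ORFs can extend upstream of the true initiation codon, causing signal peptides to be classified as transmembrane helices and lost in a single-pass screen.

1. All ORFs, including 5′-partials, will be submitted to Phobius.
2. Proteins lacking a signal peptide but having a helix that begins within 70 residues will be shortened to the nearest methionine preceding it. Those without one will be recorded as unresolved.
3. Shortened sequences will be resubmitted and accepted only if a signal peptide is predicted.
4. Accepted sequences will be flagged and merged with the initial positives, after which proteins with residual helices will be removed.

The window is provisional and will be enlarged if recovery remains common near its end. Because the false-positive rate is unknown, rescues will be checked against homolog starts and a second cleavage predictor. Conservation or peptide matches in a removed segment will count against trimming. Single-pass loss will be estimated as rescued / (rescued + initial positives). Signal peptides absent from the assembly cannot be recovered.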